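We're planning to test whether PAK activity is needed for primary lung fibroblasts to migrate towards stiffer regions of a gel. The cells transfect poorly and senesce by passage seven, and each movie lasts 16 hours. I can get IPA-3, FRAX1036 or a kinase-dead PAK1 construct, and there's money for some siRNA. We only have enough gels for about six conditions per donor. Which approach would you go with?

I'd use FRAX1036 with and without a PI3K inhibitor, then confirm with siRNA. In fibroblasts, inhibited PAK appears to accumulate as a scaffold and drive excess PI3K signalling, which could mask directional cues even if PAK activity is dispensable. This varies between labs and is uncertain for durotaxis, so check your cells.

FRAX1036 inhibits group I PAKs (PAK1 to 3), reaches every cell and costs you no passages. IPA-3 is thiol-reactive and poorly suited to 16-hour movies. Kinase-dead PAK1 would reach few cells, can sequester partners such as PIX and shares the scaffold problem.

First, titrate FRAX1036 from about 0.1 to 5 µM on ordinary plates in your imaging medium. Choose the lowest dose that suppresses phospho-PAK1/2 (S144/S141) or phospho-MEK1 S298 at both 1 and 16 hours while leaving cells healthy and motile. Also check phospho/total AKT, cortactin rings and spreading, and confirm that LY294002 (start at 10 µM) suppresses any increase while PAK stays inhibited.

My six conditions, all on gradients, would be:

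1. Vehicle establishes normal durotaxis.
2. FRAX1036 tests your hypothesis.
3. LY294002 shows whether durotaxis survives PI3K inhibition.
4. Both drugs together test for rescue.
5. Non-targeting siRNA controls for transfection.
6. Combined PAK1 and PAK2 siRNA removes the scaffold too and covers redundancy.

Rescue means durotaxis can run without PAK catalysis when PI3K is inhibited. A remaining defect relative to LY294002 alone supports a requirement. If LY294002 itself abolishes durotaxis, that comparison is uninformative.

Fibroblasts that resist plasmids often take up siRNA well. Try 10 to 20 nM total with RNAiMAX, image at 48 to 72 hours and blot for both isoforms. If knockdown is poor, spend those two gels on NVS-PAK1-1, an allosteric inhibitor, at two doses, remembering that it favours PAK1 over PAK2 and cannot exclude the scaffold effect.

Use at least three donors at matched passages, ideally three to five. Seed sparsely, allow attachment before adding drugs an hour ahead of filming, and image every 10 to 15 minutes. Aim for 50 isolated, non-dividing cells per condition, starting at comparable stiffnesses, and treat donors as your replicates.

Report forward migration index alongside speed and persistence. Lost bias in cells that still move indicates impaired durotaxis, whereas slower cells with intact bias indicate a general motility effect. Compare bias over equal path lengths so that slowing doesn't masquerade as lost direction. The index perpendicular to the gradient estimates unbiased movement. Spend any spare gels on vehicle at uniform intermediate stiffness, then a third of the FRAX1036 dose.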